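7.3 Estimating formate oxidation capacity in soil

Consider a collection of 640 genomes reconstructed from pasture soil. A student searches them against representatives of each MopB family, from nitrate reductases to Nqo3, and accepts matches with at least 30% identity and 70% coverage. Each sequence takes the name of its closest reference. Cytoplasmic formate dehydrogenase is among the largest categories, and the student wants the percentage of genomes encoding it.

These labels give only an upper bound on detected carriers. Nqo3/NuoG, a complex I subunit, retains the enzyme's fold without its cofactor and can match a formate dehydrogenase better than the available Nqo3 references. Every candidate therefore needs inspection, whatever its score. Align full translations, with selenocysteine preserved, to both families, and use a solved structure to identify the molybdenum or tungsten ligand. Accept cysteine or selenocysteine at that position, reject clearly aligned alternatives, and leave fragments or doubtful alignments unresolved. Divide the genomes with an accepted sequence by 640, then repeat with unresolved candidates included.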